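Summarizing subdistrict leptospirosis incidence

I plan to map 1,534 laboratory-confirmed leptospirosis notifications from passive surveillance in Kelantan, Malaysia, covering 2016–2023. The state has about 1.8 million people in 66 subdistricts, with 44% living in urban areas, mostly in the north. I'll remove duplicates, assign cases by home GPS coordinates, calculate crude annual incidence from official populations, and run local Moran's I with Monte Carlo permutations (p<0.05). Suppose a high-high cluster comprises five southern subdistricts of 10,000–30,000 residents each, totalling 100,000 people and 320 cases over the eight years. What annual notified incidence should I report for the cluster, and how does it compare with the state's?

Report an average annual notified incidence of 40 per 100,000 for the cluster, about 3.8 times the statewide rate of 10.7 per 100,000.

The cluster has 320 cases over 800,000 person-years (100,000 people for eight years), giving an approximate Poisson 95% confidence interval of 36 to 45 per 100,000. The state has 1,534 cases over about 14.4 million person-years. Put another way, these five subdistricts hold about 5.6% of Kelantan's population but account for 21% of its notifications.

Crude rates can be unstable when a handful of cases is divided by a small population, but these counts are too large for that to explain the result. At the state rate, the cluster would have had about 85 cases, with chance variation of roughly 18 either way, against the 320 observed. Even a subdistrict of 10,000 would have about 32 cases at the cluster rate, compared with eight or nine at the state rate. The pooled crude rate is therefore precise enough to report without smoothing.

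Because the state figure includes the cluster, you can also give the comparison with the rest of Kelantan, where 1,214 cases among 1.7 million people yield 8.9 per 100,000 per year. You could write: "During 2016–2023, notified leptospirosis incidence in the southern cluster averaged 40 per 100,000 per year, about 3.8 times the state average and 4.5 times the rate elsewhere in Kelantan."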